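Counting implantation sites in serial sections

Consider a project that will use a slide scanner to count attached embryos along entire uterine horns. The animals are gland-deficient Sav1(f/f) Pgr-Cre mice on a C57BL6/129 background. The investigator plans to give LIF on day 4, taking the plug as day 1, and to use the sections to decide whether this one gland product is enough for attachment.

Attached embryos appear in sections when LIF has acted on a sufficiently receptive uterus. These mutants approach receptivity about a day late, so day 4 treatment fails and would wrongly suggest that LIF cannot restore attachment. Inject 50 µg of GST-tagged, E. coli-derived mouse LIF intraperitoneally at 09:00 on day 5, and fix the horns on day 6. Section vehicle-treated mutants too, as some implant unaided. Rescued sites decidualize poorly, so count attachment on day 6 and judge decidualization separately, comparing day 7 mutants with day 6 controls.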